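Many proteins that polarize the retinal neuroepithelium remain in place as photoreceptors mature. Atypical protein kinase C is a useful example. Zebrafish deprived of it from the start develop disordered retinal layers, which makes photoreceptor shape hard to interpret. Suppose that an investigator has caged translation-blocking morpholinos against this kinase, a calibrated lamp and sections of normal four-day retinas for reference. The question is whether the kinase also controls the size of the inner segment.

Schedule the experiment by working backward from the moment when the protein must be gone. Light only begins the knockdown. The freed morpholino must then find its message, and the existing kinase must be degraded. Use this rule:

Uncaging time = event onset − lead time.

With differentiation starting near 52 hours post fertilization (hpf) and a lead of about 22 hours, irradiate at 30 hpf. The seemingly safer choice of 42 hpf or later can be expected to give little or no phenotype even when the protein is required. Layering largely survives the earlier exposure, probably on residual kinase.

This lead is approximate, and its attribution to protein decay is an inference. Test several times between 24 and 42 hpf, take the latest that gives a robust effect without disturbing the layers, and check depletion by staining at 52 hpf. Keep unirradiated siblings and count photoreceptors, especially when targeting redundant paralogs together, which can nearly eliminate these cells.

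When treatment cannot begin until about 50 hpf, use a kinase inhibitor, which acts on the protein already present.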